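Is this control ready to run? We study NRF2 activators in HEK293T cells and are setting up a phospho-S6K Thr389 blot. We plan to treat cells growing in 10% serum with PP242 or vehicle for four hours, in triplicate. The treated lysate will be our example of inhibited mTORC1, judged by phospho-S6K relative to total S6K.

Best answer: You are interpreting a difference made by a single blocker, which misleads when the blocker also reaches something else feeding the readout. Catalase, added to honey to remove peroxide, also weakens the antibacterial action of methylglyoxal, so peroxide can get too much credit.

With NRF2 as the readout, that danger would apply. PP242 can prevent its induction while Torin1, rapamycin and starvation leave it intact, probably through another target. Reports are mixed, so that attribution needs checking locally.

Your readout, however, is a site that mTORC1 phosphorylates directly, and its loss under PP242 is the standard evidence of mTORC1 inhibition. You claim nothing further downstream. Go ahead: match the solvent, lyse cold with phosphatase inhibitors, and confirm that the phosphorylated band falls while total S6K remains.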